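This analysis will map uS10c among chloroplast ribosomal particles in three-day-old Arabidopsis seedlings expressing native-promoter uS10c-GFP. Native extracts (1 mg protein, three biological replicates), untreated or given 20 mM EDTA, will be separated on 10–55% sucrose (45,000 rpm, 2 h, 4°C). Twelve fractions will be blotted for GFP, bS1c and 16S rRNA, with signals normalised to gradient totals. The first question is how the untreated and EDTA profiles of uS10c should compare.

As a small-subunit protein, uS10c should follow 16S rRNA. In untreated extracts, the GFP signal should appear in the 30S and 70S fractions and extend into any polysomes preserved during extraction. EDTA removes the magnesium that holds the subunits together, so the heavy signal should collapse into the small-subunit region, along with 16S rRNA and particle-bound bS1c. That peak may run somewhat slower than native 30S because magnesium-depleted subunits loosen.

The GFP tag could undo this reading if it changed where the protein sediments. Its mass will not do so, since 27 kDa is roughly 3% of a small subunit, far below what twelve fractions can resolve. It would have to prevent assembly, block subunit joining or cause aggregation. Those faults would leave GFP at the top, confine it to 30S while 16S rRNA extends into 70S, or produce heavy GFP that stays behind when EDTA shifts the markers. The planned blots would reveal each of them, and none would mimic a coordinated shift with both markers. Some free fusion protein would lower the bound share without changing the direction in which it moves.

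The straightforward expectation therefore holds. In all three replicates, EDTA should reduce the share of uS10c in the 70S and polysome fractions and increase it in the lighter fractions containing 16S rRNA. That shift will be read as uS10c belonging to chloroplast small subunits that join into complete ribosomes.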